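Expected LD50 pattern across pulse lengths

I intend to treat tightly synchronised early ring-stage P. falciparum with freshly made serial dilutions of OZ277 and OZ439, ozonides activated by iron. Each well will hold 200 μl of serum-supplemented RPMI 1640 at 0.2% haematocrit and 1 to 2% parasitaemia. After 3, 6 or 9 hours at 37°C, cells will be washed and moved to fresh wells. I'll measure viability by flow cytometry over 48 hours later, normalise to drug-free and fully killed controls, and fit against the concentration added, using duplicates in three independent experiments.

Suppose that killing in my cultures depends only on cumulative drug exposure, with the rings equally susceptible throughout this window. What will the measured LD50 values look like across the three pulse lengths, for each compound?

Let's start with what cumulative exposure means. If the concentration stays steady, half the parasites die when concentration multiplied by time reaches a fixed value for that compound. The LD50 then varies inversely with pulse length. Since we fit against the concentration added, we need the drug to persist during the pulse and to disappear afterwards.

Could iron destroy the ozonides while we wait? They do degrade in blood, OZ277 faster than OZ439. If the half-life were three hours, extending the pulse from three to nine hours would increase exposure only 1.75-fold, and we would see obvious flattening. But at 0.2% haematocrit we have roughly two hundred times fewer red cells than in whole blood. Only 1 to 2% are infected, and early rings have digested little haemoglobin. RPMI has no added iron salts, and serum iron is mostly ferric and bound to transferrin. We therefore have little to consume the drug, and should expect half-lives well beyond the pulse. Even a half-life of 24 hours would give about a 2.8-fold change instead of threefold.

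What about exposure continuing after the wash? These compounds are lipophilic, particularly OZ439, and drug retained on plastic could leach back during the long regrowth period. A few percent remaining for two days would rival a short pulse. However, we wash the cells and move them to fresh wells, leaving that reservoir behind, and the cell pellet is only about 0.4 μl. With thorough washes in serum-containing medium, carryover should be small.

So for each compound we expect the LD50 to fall approximately in inverse proportion to pulse length. The six-hour value should be about half the three-hour value, and the nine-hour value about a third, giving a ratio near 6:3:2. OZ277 and OZ439 may differ in absolute potency, but LD50 multiplied by pulse duration should be roughly constant for each.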